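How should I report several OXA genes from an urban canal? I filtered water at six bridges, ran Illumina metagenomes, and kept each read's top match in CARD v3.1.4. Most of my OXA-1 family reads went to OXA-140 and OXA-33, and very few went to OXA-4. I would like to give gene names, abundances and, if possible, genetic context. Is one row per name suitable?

You probably have one gene, OXA-4. In that release, OXA-140 (705 bp) and OXA-33 (768 bp) are exact partial copies of OXA-4 (831 bp). Reads tie among them, so separate rows inflate richness and split abundance. Calling everything OXA-1 would also be a mistake, because it ignores which allele those entries match.

1. Start with the references, as this matters most. Align your top-hit entries against their entire family, looking at length and identity. Merge any entry wholly contained in a longer allele with that allele, however few hits the longer one received. If several alleles contain it, keep each as a candidate. Leave variants with independently supported differences separate.

2. Rerun the search, saving all tied best hits. Divide tied reads by assigned reads for each entry to measure ambiguity. A perfect match identifies an allele only if it spans a distinguishing position.

3. Assemble each bridge's sample, predict genes, and compare them with full-length references. Check reference coverage and the runners-up, because the fragments can match perfectly too. Use an allele name only when the complete gene settles it.

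4. Map the reads back as nucleotides. Look for even depth and agreement where alleles differ, since a consensus can conceal a rarer variant.

5. Count every read once against the complete gene. Copies per 16S gene are (gene reads / gene length) / (16S reads / 16S length).

6. Compare length-normalized coverage of the gene and its contig. Similar depths support that context. A deeper contig suggests some copies lack the gene, while a deeper gene suggests additional contexts. Treat hosts inferred from flanking genes cautiously, since environmental bacteria can carry clinically familiar alleles.

Report the family, the supported allele and the merged labels together. Assembly support for reading this pattern as OXA-4 is limited, so your own contigs should decide. Recheck the entries if you change releases.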